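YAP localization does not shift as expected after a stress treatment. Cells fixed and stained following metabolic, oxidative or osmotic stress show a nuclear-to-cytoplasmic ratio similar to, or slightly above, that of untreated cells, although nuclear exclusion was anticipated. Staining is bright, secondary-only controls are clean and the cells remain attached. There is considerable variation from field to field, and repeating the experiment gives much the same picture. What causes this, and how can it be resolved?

Uneven cell density is the likeliest cause, since crowding alters YAP localization enough to mask a stress response. Plot the ratio against local density in your existing images, then work through these fixes:

- Seed evenly at 30 to 50% confluence so that controls start with nuclear YAP. Resting plates for 20 minutes before incubation helps.
- Test several doses at 15, 60 and 120 minutes, because osmotic and oxidative stress can also drive nuclear entry. Sorbitol near 0.1 M can lower inhibitory YAP phosphorylation, while 0.2 M or more usually raises it. Lines may differ, so compare 0.1 and 0.4 M by staining and phospho-Ser127 blot.
- Add treatments in conditioned medium, since fresh serum activates YAP, and fix immediately without washing.

Include latrunculin B at 1 µg/mL for an hour as an exclusion control. If that fails, check segmentation and validate the antibody by YAP knockdown. If it works, try stronger stress, such as 25 mM 2-deoxyglucose without glucose.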